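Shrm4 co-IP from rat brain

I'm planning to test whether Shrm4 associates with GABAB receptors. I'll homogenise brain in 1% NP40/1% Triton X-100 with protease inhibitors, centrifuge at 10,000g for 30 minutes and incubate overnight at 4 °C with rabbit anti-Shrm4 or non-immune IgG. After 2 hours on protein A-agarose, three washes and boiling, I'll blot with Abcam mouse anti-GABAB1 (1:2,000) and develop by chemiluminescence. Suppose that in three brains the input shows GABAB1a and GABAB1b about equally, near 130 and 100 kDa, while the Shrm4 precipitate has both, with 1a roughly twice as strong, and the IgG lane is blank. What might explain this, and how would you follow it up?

The first consideration is band identity. Cross-reaction by the blotting antibody would require unrelated proteins to match both expected GABAB1 sizes and also precipitate with anti-Shrm4 but not IgG. That is unlikely. Antibody chains are also a poor explanation, since reduced chains run near 50 and 25 kDa and should appear in the IgG lane too.

Recovery could nevertheless be indirect. A 10,000g spin leaves small detergent-resistant assemblies in suspension, and overnight incubation permits some reassociation. The blank IgG lane argues against general carryover, but cannot distinguish direct binding from membership of a larger complex.

Equal input and a reproducible 2:1 ratio in the precipitate imply roughly twofold preferential recovery of 1a, provided the exposures are linear. The isoforms differ in the two extracellular sushi domains of 1a and share their intracellular regions. Cytoplasmic Shrm4 would therefore be expected to contact a shared region or partner, consistent with recovery of both. The bias more plausibly reflects localisation, trafficking or complex stability, since the sushi domains influence where the receptor travels.

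The likeliest reading is that Shrm4 associates with both isoforms, with a modest preference for complexes containing 1a. Follow up by quantifying the ratio against an input dilution series and performing a reciprocal precipitation from lysate cleared at 100,000g. Blotting for GABAB2 would show whether assembled receptors are involved. Then express tagged Shrm4 with each isoform separately and map binding using the shared C-terminal tail. Equal binding there would point to neuronal compartmentalisation as the source of the preference.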